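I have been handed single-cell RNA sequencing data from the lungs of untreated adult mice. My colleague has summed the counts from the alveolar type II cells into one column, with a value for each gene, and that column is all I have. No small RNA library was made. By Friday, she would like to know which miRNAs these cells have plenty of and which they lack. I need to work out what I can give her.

A column like this arises by capturing polyadenylated transcripts, counting them and pooling similar cells. Mature miRNAs are missed, so I can only look for their effects on mRNAs. However many cells went in, I have one profile, and I will be comparing genes with other genes.

That settles what I can promise. Lowered targets suggest an abundant miRNA. I am tempted to fill her second list from the raised targets, but those miRNAs should be about as abundant as the ones with unshifted targets. Plausibly, many in both groups are already too scarce to repress. Raised sets also tend to have long, GC-poor 3′UTRs, so I could be ranking gene properties, though that explanation is unproven.

I have no present calls, so I will keep genes above the median signal and take logs. I will attach conserved TargetScan predictions, merge miRNAs by seed and retain families with more than 50 expressed targets. All expressed predicted targets will be my background.

Each family gets one-sided Wilcoxon rank sum and Welch tests for lowered expression. It also gets a ranked ratio, which is its number of targets below the background median divided by the number above. I will take p < 0.1 for each test and a similar number of top ratios, then shortlist families supported at least twice.

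Next I will rerun everything with random target sets and an independent type II profile, and compare 3′UTR length and GC content across lowered, unshifted and raised sets. If she can measure miRNAs in sorted cells, I will compare each shifted group separately with the unshifted one. Establishing repression would take an inhibitor that selectively erases a signature.

On Friday she gets tentative active families, with everything else labelled "no detected repression". Even abundant miRNAs can leave no signature, so finding what the cells lack requires direct measurement.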